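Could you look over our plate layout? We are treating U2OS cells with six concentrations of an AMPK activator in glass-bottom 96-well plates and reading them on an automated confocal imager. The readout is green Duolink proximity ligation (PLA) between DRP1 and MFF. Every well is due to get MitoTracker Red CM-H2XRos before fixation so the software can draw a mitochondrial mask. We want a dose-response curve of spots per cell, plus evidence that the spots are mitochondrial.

A curve from that layout could have the wrong height and shape. Loading this dye can reduce PLA counts, and because uptake depends on membrane potential, the loss could vary with drug concentration. The evidence is limited and supplies no correction factor.

Split each concentration into two groups of wells on every plate.

1. Leave the counting wells and their primary-omission controls free of MitoTracker.
2. Load the localization wells alive, at 500 nM for 30 minutes.
3. Fix and run PLA on both groups together, adding DAPI.
4. Build the curve from dye-free wells only. Project whole-cell stacks, apply one threshold chosen from the controls, and divide spots by nuclei.
5. Use stained wells to inspect overlap in single planes and measure mitochondrial volume per cell. If the drug alters potential, measure content by TOMM20 immunofluorescence in extra wells.
6. If content shifts, also plot mean dye-free count divided by mean content.

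Before merging the groups on future plates, check with identical imaging that any loss is small relative to the drug effect and similar at every concentration.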